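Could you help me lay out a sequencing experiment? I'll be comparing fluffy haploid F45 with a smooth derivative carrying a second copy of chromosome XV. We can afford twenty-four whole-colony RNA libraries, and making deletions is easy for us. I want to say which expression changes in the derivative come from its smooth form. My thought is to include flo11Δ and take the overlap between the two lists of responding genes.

Include cis3Δ as well as flo11Δ, and use cis3Δ for your estimate of what smoothness does. Both deletions remove F45's fluffy structure, but only flo11Δ brings large expression changes, among them lower TEC1, MGA1 and FLO10. An extra XV represses FLO11, and most of its strongest changes recur in flo11Δ. Your overlap would look persuasive while containing changes that a smooth colony need not have.

1. Make two independent isolates of each deletion in your fluffy parent. With the parent and disome, that gives six strains and four biological replicates apiece.
2. Plate all six together on YPD with 2% glucose and grow them for four days. Check that all four deletion isolates are smooth.
3. Harvest entire colonies, extract RNA and sequence the replicates.
4. Compute normalization factors without chromosome XV. Then divide the disome's values for XV genes by two, which is a serviceable adjustment for copy number.
5. Express every strain as fold change over the parent from that batch.
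6. Rank genes by their response in the disome, and put the deletions' fold changes beside the top entries. Judge by magnitude. Correlating whole transcriptomes gives a similarly modest match for either deletion and can conceal the difference.
7. Call a change a candidate smoothness effect when its direction and size are similar in the disome and both deletions. When only flo11Δ shares it, write that FLO11 deletion reproduces it.

Keep the claim to visible smoothness, as both deletions still have irregular edges. It also remains unsettled whether flo11Δ's larger response reflects feedback on signaling or altered packing after adhesion is lost. Under the second explanation, cis3Δ could miss some effects of the colony's interior organization. Note that limit in the paper, and allocate eight of your libraries to cis3Δ.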